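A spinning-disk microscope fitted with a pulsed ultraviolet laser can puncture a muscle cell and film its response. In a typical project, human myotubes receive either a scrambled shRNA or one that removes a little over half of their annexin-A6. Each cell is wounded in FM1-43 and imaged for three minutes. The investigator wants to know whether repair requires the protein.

Fluorescence plateaus normally indicate resealing, but partial depletion can leave about half the traces unclassifiable, probably because residual protein varies between cells. Counting only obvious failures can understate the defect, so make each cell's later fate the main endpoint.

Grow cells on gridded glass. Annexin depletion can block fusion; if it does, transduce about eight hours after starting differentiation. Photograph each field, record its grid code, and number the targets and some unwounded neighbors. Wound about one square micrometer in 2 mM calcium, at a dose most controls survive. Record dye entry, then photograph again one hour after wounding.

The loss fraction is missing wounded cells divided by all wounded cells. Compare about 100 cells per condition across five independent experiments, reporting repaired, unrepaired and undetermined traces alongside.

Detachment is only a proxy for death, and it misleads if knockdown weakens adhesion or dead cells stay attached. Because laboratories report mixed results, verify that unwounded neighbors remain, attached cells pass a viability stain, and clearly unrepaired traces predict loss.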